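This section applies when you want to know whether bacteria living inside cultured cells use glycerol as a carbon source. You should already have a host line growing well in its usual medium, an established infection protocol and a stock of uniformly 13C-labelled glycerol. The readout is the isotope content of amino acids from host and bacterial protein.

Bacteria can only incorporate tracer that crosses their host, and glucose may obstruct this. In Listeria-infected J774A.1 cells, even 2.5 mM can leave both partners unlabelled.

1. Grow cells with glucose so they start healthy.
2. At infection, wash into glucose-free medium with 20 mM labelled glycerol and 2 mM glutamine, because leftover glucose risks a false negative.
3. Harvest at about six hours, because prolonged withdrawal harms cells.
4. Measure both fractions, because two blanks suggest failed delivery.
5. Pilot other systems with and without glucose, because evidence covers only one line.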